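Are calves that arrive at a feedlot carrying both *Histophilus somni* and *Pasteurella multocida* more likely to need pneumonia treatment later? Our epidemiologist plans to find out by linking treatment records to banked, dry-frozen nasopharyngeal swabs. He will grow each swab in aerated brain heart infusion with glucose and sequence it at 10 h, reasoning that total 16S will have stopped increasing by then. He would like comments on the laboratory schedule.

Stopping then gives up depth for both targets. In at least some positive swabs, *H. somni* DNA keeps climbing until about 14 h, when coverage is typically threefold higher or better. *P. multocida* peaks then too, with a smaller gain.

Storage history might move the peak. Before calling any calf negative, he should enrich four known positives and one negative, measure both species' copies per mL by qPCR at 0, 8, 10, 12, 14 and 16 h, and graph each positive. Provided *H. somni* rises, he should harvest at 14 h unless those curves favour another hour.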